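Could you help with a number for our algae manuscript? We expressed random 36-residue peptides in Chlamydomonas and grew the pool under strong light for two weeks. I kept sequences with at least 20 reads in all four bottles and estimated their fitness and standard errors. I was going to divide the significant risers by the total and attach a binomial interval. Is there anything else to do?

That interval could be too narrow, and the rate too high or low, because one clone's near-identical variants may be counted separately. They can easily reach 20 reads in every bottle. First calculate pairwise residue mismatches, including flanks, then form single-linkage families at a cutoff where the groups stay unchanged. Check how many risers belong to the biggest families. Take the member with the lowest standard error from each family, and compute your proportion and interval from those alone. Give both sequence and family counts, and say that the rate covers detectable families.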